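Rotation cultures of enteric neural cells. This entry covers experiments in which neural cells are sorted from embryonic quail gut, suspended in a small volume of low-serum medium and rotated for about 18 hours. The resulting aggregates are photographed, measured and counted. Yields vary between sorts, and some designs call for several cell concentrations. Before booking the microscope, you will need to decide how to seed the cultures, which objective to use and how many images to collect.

1. Count cells after they recover from sorting, and seed at 0.3 million/ml unless density is your variable. Diameter is roughly steady from 0.17 to 0.5 million/ml, so small errors matter little.

2. Above that range, plan for smaller, far more numerous aggregates. Assuming that collisions enlarge them, or that self-limiting growth fixes their size, overestimates diameter and underestimates number.

3. Match duration, speed and cell composition, since each affects size.

4. Predict the count ratio at equal volume and packing as density ratio × incorporated-fraction ratio ÷ ratio of mean cubed diameters. This works because the cells barely divide.

5. Pilot your extreme densities, because the evidence comes from one laboratory. Choose the objective on the densest culture, starting at 20× phase contrast, and take enough fields to capture 50 aggregates in the sparsest.

6. Tile whole samples for totals, because swirled, centred fields mislead. Record small or loose clusters separately, since dropping them can conceal the size decrease.

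7. Repeat with independent preparations. If size falls without a disproportionate rise in number, look for dead or free cells.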